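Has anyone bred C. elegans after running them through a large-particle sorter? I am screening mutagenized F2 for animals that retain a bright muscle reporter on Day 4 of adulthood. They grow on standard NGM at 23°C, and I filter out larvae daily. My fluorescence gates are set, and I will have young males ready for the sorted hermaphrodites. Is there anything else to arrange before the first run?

Old hermaphrodites give small broods however you select them, and males only partly remedy that. Add a short FUdR treatment beforehand. Although the drug is known for preventing progeny, temporary exposure can improve later output from mated worms. Apply 25 µM at 48 hours after bleaching and move them to seeded, drug-free plates at 72 hours. Sort at 144 hours without azide, then add your Day 1 males. This benefit is not widely replicated, so check wild-type offspring counts with and without the pulse and males before scaling up.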